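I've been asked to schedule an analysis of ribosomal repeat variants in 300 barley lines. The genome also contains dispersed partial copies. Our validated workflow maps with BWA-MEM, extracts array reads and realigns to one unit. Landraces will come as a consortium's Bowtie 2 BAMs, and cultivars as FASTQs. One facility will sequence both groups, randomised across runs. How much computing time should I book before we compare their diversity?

Sequencing batch would be the usual worry, but randomising both groups across runs takes care of that.

The estimate hinges on where each group enters the workflow, because one arrives with its data already classified by other rules. A classification that controls what is retained leaves a mark on everything downstream. Identical finishing steps can't make two differently chosen sets comparable.

If I extract the landraces directly, Bowtie 2 will settle which of their reads belong to the array and which to the partial copies, while BWA settles it for the cultivars. Stray reads could add variants, and missing reads could remove them. I can't predict the balance, but any shift would line up exactly with breeding history, and we might blame selection for it. My grounds come from human KIV-2, so barley needs its own check.

The booking must allow for 300 whole-genome alignments, since the final realignment to one unit cannot cancel differences in the first. I'll group the complete landrace BAMs by read name, convert them to paired FASTQ, and send both groups through our validated aligner, version, options and reference. First I'll time a few landraces, scale up from those, and compare their calls with direct extraction. Only if the calls match will I release the time reserved for remapping.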